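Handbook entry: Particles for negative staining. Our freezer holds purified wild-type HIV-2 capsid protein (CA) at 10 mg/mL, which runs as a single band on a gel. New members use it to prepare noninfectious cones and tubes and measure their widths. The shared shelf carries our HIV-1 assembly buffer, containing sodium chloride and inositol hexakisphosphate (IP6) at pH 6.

This protein comes from HIV-2, so the anion matters.

1. Use 1 M potassium glutamate, which starts assembly within minutes. NaCl fails even at 3 M with IP6.
2. Buffer with 50 mM potassium HEPES at pH 7.0, because acidic HIV-1 conditions give mostly spheres here.
3. Include 1 mM IP6 to promote closure.
4. Add CA last, to 200 µM, since assembly can begin immediately. Incubate for one hour at 37 °C.
5. Confirm cones and tubes on a grid, because results differ between laboratories.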